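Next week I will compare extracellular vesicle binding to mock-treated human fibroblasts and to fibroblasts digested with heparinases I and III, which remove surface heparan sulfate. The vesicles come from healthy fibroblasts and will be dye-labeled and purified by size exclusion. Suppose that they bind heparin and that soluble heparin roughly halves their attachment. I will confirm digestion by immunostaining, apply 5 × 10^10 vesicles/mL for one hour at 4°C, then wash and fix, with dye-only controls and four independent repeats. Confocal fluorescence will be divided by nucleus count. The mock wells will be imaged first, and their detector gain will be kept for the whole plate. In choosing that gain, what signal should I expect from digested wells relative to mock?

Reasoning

It is tempting to expect half the mock signal, since soluble heparin halves attachment. But heparin coats the vesicles, covering binding sites and adding negative charge, and it can also occupy proteins on the cells. Its effect tells us that attachment is sensitive to heparin, without establishing that cellular heparan sulfate is the anchor.

So we should consider what digestion leaves behind. Fibroblasts keep their integrins, fibronectin and collagen, all of which can hold vesicles. Removing heparan sulfate thins a bulky, negatively charged coat that can repel negatively charged vesicles. It also frees heparin-binding sites on proteins such as fibronectin. Our vesicles are undigested and may carry their own heparan sulfate, which could engage those vacant sites. Soluble heparin would block that same interaction, so inhibition by heparin is fully compatible with increased binding after digestion. We lose one possible anchor while potentially opening several others.

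Could loss of heparan sulfate still lower the signal by reducing uptake? At 4°C, endocytosis is largely stopped, so we are measuring surface attachment and that route hardly matters. Free dye or incomplete digestion could flatten a difference, but size exclusion, dye-only controls and immunostaining address those. Dividing by nucleus count handles modest cell loss, although it cannot recover intensity lost to detector saturation.

That makes the gain the real risk. If mock wells nearly fill the detector range and digested wells are brighter, the brightest puncta will clip, and a true increase will shrink or disappear. A somewhat low gain costs us much less, because dimmer puncta remain measurable while they stay above background.

We should expect digested wells to be at least as bright as mock, and quite possibly brighter. Findings vary from lab to lab, so the direction is only moderately certain, and the size cannot be calculated from these facts. Let us set the brightest mock puncta at about a quarter of full scale, then preview one digested well for saturation before locking the gain.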